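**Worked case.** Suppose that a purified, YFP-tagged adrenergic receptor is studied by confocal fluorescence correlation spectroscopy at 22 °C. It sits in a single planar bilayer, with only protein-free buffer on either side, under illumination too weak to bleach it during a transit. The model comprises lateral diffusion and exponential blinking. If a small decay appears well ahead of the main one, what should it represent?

Bleaching, which shortens apparent transit times, is the usual worry, but the weak illumination disposes of it.

More interesting is that the instrument sees far beyond the structure of interest, so adjacent material could be included in it. Loose bacteria in a flow chamber are scored as attached biofilm for much this reason. In living cells, receptor diffusing on internal membranes enters the focus and gives a millisecond decay that is easily mistaken for blinking, exaggerating the surface count.

That error requires a labelled pool beside the membrane. Here the rest of the focus holds only buffer, and all the receptor is in the bilayer.

Expect the early decay to reflect the tag's photophysics. Fit the model as planned, report the exponential as blinking, and obtain the diffusion coefficient from D = w₀²/(4τD), using the calibrated focal radius and the slow decay time.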